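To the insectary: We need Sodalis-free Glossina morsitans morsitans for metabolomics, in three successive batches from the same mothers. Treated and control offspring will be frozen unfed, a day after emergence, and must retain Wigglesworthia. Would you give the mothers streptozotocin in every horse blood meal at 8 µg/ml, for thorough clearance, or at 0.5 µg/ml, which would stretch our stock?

Reply: Residual blood meals often muddy insect metabolomics, but your samples will never have fed. The more consequential detail is that the same dosed animals must deliver repeatedly. A treatment chosen for which bacteria it kills and spares may carry a separate cost to the host, and that cost may surface only after the first young are born. With your stronger option, batch one could arrive and the mothers pass a Wigglesworthia check, yet batches two and three would never come.

We would use 0.5 µg/ml. Between 2.5 and 20 µg/ml, females develop atrophied ovaries and cease depositing after one cycle with their Wigglesworthia undiminished, probably because the compound is toxic to the fly itself. The lower concentration maintains fecundity and still supplies cleared progeny.

We will dose every 48 hours from emergence, mate at three to four days, and keep treating throughout collection. Each cycle's larvae per surviving mother will be compared with the control cages. We will hold the batches separately and test some offspring from each for Sodalis, by qPCR and culture, and for Wigglesworthia copies per host genome before releasing them to you.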